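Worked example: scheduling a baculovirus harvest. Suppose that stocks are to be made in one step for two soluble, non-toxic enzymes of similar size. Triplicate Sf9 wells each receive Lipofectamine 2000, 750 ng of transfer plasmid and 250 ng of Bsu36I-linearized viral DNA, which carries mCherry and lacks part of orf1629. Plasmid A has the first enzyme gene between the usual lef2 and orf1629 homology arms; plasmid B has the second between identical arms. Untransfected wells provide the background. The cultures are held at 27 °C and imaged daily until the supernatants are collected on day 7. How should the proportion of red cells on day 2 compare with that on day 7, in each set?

Let's follow the DNA into a well. Only some cells take up the transfection mixture, and in only some of those does the plasmid recombine with the viral DNA, closing the circle and restoring orf1629. Those cells release infectious virus, which enters their neighbours and starts further rounds, each taking roughly a day or two. On day 2 we are mostly seeing the founders, and if mCherry has a very late promoter, even some of those will still be dim.

Now we should ask whether red could appear without recombination. The reporter is already on the viral DNA, so a transfected cell might express it without making the virus we want, and untransfected wells would not reveal that. But to account for a largely red well, the defective DNA would have to spread efficiently. It is linearized, and simply rejoining its ends does not restore the missing part of an essential gene. A trace of uncut or rejoined DNA could give scattered red cells, or travel alongside a recombinant, but it should not sustain an infection by itself. That makes individual red cells on day 2 weak evidence, while expanding patches are good evidence of rescue. A well given viral DNA alone would show the size of that background.

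Would A and B differ? They have identical homology arms, similar insert sizes and harmless products, so we have no reason to expect more than small timing differences from transfection efficiency.

We should therefore see few red cells on day 2, roughly a few percent or less, and a much higher proportion on day 7, probably most of the remaining cells, in both sets. Infected cells should enlarge and stop dividing, while untransfected wells stay dark. Day 7 is a reasonable time to collect both stocks.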